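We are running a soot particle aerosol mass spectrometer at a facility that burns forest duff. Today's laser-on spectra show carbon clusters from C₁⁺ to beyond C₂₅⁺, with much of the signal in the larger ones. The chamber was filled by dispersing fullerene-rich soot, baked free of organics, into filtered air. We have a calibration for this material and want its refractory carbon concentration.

Carbon clusters record refractory carbon whether it entered the instrument or formed inside it, so signal = sampled carbon + laser-made char. In smoldering smoke, the laser probably chars abundant organics, inflating C₅⁺ and larger ions, and only C₁⁺–C₄⁺ should be counted.

This soot, however, was baked free of organics. With nothing to char, the second term vanishes, and the large clusters belong to the sample. Sum all the clusters as usual, in nitrate-equivalent mass, and divide by the product of collection efficiency and the relative ionization efficiency for that full sum.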